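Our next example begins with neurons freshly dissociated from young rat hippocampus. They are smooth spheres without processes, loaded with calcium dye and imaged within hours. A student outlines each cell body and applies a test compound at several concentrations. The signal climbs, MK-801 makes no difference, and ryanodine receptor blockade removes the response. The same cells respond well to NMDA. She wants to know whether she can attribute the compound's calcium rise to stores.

Ordinarily we read blocker effects in the cell body, and the weakness of doing so is that we leave out the rest of the neuron. In a culture with extensive dendrites, NMDA receptors can admit plenty of calcium, probably along those branches, while the soma reports only store release.

But remember what her cells look like. They have no processes. Her outline contains the entire cell, and it demonstrably picks up an NMDA response. There is no neglected compartment, so the ordinary analysis is appropriate. Let us go through it.

First, she lays out vehicle and each concentration under four conditions: no blocker, MK-801, store blockade, and the two together. Reasonable starting amounts are 0.5 µM MK-801 and, for stores, 200 µM ryanodine with 2.5 µM bastadin 12.

Second, she makes sure her MK-801 inhibits a glutamate response, as she would verify any antagonist that appeared to do nothing.

Third, she keeps her outlines, subtracts background, and computes (F − F₀)/F₀, with F₀ being the fluorescence before addition. She looks at about one minute and again at about five, because inhibition can become more obvious with time.

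Fourth, she works out the fraction blocked, which is 1 − (compound with blocker − blocker alone)/(compound − vehicle). This keeps a blocker's own effect from being mistaken for an effect on the response.

Finally, she interprets those fractions. With values near zero for MK-801 and near one for store blockade, she can write that the rise in these cells depends on ryanodine-sensitive stores, with no detectable NMDA receptor contribution over the range tested. She needs no additional masks or isotope experiment to support that statement.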